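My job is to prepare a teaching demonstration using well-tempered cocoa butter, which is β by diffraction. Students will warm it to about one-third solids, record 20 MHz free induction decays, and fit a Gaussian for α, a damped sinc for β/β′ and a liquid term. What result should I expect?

Each phase is allowed just one shape, and overly strict models unload their mismatch onto free parameters. I remember that free energy fits with noise fixed too low turn jagged, because only the curve can accommodate the discrepancy.

Here the sinc is probably too strict, so the Gaussian compensates. Students could conclude that warming turned β into α.

With one function per phase, I expect false α, perhaps a quarter of the signal and more than β/β′. I'll have them add CPMG echoes after 100 µs and fit non-negative distributions, with α confined to 11–13 µs, several sincs plus 17–45 µs exponentials for β/β′, semisolid at 50 µs–2 ms, and slower liquid. That should show mainly β/β′ solids, with only a few percent α.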